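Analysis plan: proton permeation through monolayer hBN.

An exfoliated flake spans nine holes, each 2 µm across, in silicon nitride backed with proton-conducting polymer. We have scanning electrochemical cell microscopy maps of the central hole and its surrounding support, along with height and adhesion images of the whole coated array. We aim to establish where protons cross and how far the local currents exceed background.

Before defining background, we will trace every wrinkle across the array and overlay the currents. Supported hBN need not read zero, because protons crossing at a wrinkle may travel beneath it to a hole, probably through trapped water. Pooling all supported pixels could therefore inflate the blank.

Only flat supported pixels clear of wrinkles and rims will serve as background. Active lines reaching any of the nine holes will be reported separately as probable channel transport, a provisional label since evidence for it is limited. Unconnected activity will be examined for leakage or damage.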